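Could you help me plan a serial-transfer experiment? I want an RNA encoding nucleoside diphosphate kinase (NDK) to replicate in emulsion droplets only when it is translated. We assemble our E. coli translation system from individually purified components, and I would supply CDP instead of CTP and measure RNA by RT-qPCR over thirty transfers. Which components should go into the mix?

People normally just withhold purified NDK, but that does not ensure the activity is gone. Trigger factor preparations can carry high NDK-like activity that even stringent repurification leaves undiminished, so treat your batch as a possible carrier. You can spare this chaperone, because the system makes enough active Qβ replicase without it for long-term droplet replication. Build your mix without either NDK or trigger factor, using proteins repurified on two successive affinity columns in stringent buffer and ribosomes washed with salt and detergent. Carry a control lacking NDK mRNA through the transfers to measure residual background.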